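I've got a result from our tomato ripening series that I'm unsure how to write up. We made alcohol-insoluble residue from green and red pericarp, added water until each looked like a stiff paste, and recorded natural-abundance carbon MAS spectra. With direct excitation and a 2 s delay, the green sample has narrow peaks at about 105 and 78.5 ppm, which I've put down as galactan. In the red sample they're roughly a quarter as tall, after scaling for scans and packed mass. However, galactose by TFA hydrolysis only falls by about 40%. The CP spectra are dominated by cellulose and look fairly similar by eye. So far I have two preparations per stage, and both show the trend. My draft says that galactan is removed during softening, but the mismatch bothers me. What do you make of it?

Your data support galactan loss, with the most mobile chains probably going first. The numbers needn't agree, because narrow peaks at a 2 s delay mainly report flexible galactan, while TFA also releases galactose from short side chains, less mobile galactan and xyloglucan. If mobile galactan held just over half the galactose in green fruit, losing three quarters of it would give your 40%.

I'd make three checks, in this order:

1. Match hydration by weight, since similar-looking pastes can hold quite different amounts of water, changing both mobility and the wall mass packed. Try about three parts water to one of residue, and normalise to dry mass.
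2. Compare integrated areas, because broadening alone lowers heights.
3. Record direct spectra with a delay of 30 s or more, or multiCP if that is too slow. A smaller decline would suggest that some remaining galactan is less mobile. Subtract your existing CP spectra too, as cellulose can mask modest changes.

A third preparation from independent fruit would strengthen the comparison, and linkage analysis for 4-linked galactose is the best fallback if the mismatch remains unclear.

For now, you could write: "Ripening reduced galactose in the alcohol-insoluble residue by about 40%. Signals assigned to mobile galactan declined more strongly, consistent with preferential loss of flexible chains, although reduced mobility of the remainder may contribute."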